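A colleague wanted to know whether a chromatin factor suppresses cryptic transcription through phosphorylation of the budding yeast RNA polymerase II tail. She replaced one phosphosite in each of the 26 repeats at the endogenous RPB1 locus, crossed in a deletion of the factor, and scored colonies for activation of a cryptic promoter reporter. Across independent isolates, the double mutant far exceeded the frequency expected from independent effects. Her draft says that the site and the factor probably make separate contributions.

Her reading is sound. Synergy in such a cross would be suspect if the substitutions sat on a shortened array, because the missing repeats are a third mutation that can make members of one pathway appear to act separately. Her allele has 26 repeats, which is the native number in budding yeast. The strain therefore carries only the two changes she intended, and there is nothing to rebuild. She should report the frequencies with their uncertainty, keep the word "probably" as with any inference from synergy, and go ahead with the draft.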